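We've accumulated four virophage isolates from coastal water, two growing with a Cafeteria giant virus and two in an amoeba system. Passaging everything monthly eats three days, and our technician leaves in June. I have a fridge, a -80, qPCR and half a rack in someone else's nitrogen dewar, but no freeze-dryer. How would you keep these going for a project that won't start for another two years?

I'd bank everything before June, starting with the Cafeteria virophages. If they're mavirus-like, free particles may not survive freezing, so try storing them integrated in host cells.

Filter each twice at 0.22 µm to remove the helper, and add several doses to Cafeteria lacking inducible virophages. Subculture for a week, then choose cultures with 0.1 to 0.3 polymerase B copies per host genome in washed cells. Dilute to 0.3 cells per well across several plates and keep several qPCR-positive clones. To recover, infect with helper, filter, and amplify once at low dose with helper in unmodified host.

Amoeba virophages and their helpers generally store well. For all four isolates, grow one large lysate, clear the debris at low speed, and keep some at 4 °C in the dark. Freeze ten or more 0.5 ml aliquots at -80, with and without 10% DMSO. Bank virophage-free helpers the same way, plus virophage filtrates checked by qPCR for helper. Renew the refrigerated Cafeteria helper every few months.

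Use the dewar for carriers and uninfected hosts. Concentrate healthy cultures to a few million cells per ml, add DMSO to 5 to 10%, cool at about 1 °C per minute in the -80, and transfer to nitrogen the next day. Cafeteria should be frozen with its food bacteria. If your amoeba is Acanthamoeba, cysts in the fridge make a good backup.

Have your technician thaw and test one vial of everything by May. Look for host growth, lysis by the helper and rising virophage copies, since qPCR on the stock alone also counts dead particles. Your isolates may not integrate and reactivate, so keep passaging each until it revives. Two-year survival is uncertain, so retest at six months and then yearly, refreshing anything that's fading. If Cafeteria won't revive, keep it at about 15 °C on a wheat grain, transferring monthly. Send duplicates to another lab too.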